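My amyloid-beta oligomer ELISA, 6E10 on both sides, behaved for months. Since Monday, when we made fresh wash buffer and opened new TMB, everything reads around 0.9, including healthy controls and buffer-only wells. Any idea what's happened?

My first suspect is oxidised or contaminated TMB, closely followed by the wash buffer. With buffer-only wells at 0.9, either the substrate is developing by itself or HRP is staying where it shouldn't.

Start by putting 100 µL of the new TMB into clean, uncoated wells, some straight from the bottle and some via your usual reservoir. Leave it in the dark for your normal development time, then stop and read it. It should stay colourless and read below about 0.1.

- If both sets develop colour, the bottle is bad. Replace it, ideally with another lot. If only the reservoir set does, switch to fresh disposable reservoirs, since traces of HRP, bleach or metal can turn TMB blue.
- If both stay clear, suspect the wash buffer, especially omitted Tween or a wrongly diluted concentrate. Remake your usual recipe, typically PBS or TBS with 0.05% Tween 20 at pH 7.4, with fresh water in a clean bottle. Prime the washer thoroughly and give five 300 µL washes with 30-second soaks.
- If the TMB label differs from the old one, you may have a more sensitive formulation that magnifies your normal background. Go back to the original, or retitrate the conjugate and development time.

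Before running samples, use a few coated, blocked strips to compare Monday's buffer with the remade one, each with Monday's TMB and a known good bottle. Wash by hand and include duplicate blanks and a mid-range standard for all four combinations. The high blank should follow the culprit.

If all four look fine, clean the washer and check its aspiration. If all stay high, make fresh blocker, detection antibody and conjugate dilutions, then omit the antibody and conjugate in turn to see which is sticking.

Repeat everything run since Monday, as that much background can't be reliably subtracted. In future, keep a little of the old TMB to compare with each new bottle.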